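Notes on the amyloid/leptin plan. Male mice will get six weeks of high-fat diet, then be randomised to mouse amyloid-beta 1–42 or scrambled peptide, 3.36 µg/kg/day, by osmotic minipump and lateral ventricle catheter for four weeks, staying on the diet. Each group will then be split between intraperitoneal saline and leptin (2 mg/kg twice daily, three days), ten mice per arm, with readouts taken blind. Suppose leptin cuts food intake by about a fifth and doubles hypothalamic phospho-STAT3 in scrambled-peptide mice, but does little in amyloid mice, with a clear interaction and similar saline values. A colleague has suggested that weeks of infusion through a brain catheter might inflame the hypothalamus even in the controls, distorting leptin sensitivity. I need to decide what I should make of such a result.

The obvious reading is that central amyloid-beta 1–42 blunts leptin responsiveness in high-fat-fed mice. Feeding and hypothalamic signalling agree, the interaction directly tests the difference in response, and similar saline values argue against a shifted baseline.

The catheter could undo this if it caused more inflammation in one group, or made the controls so leptin resistant that there was no response left to lose. The first has no procedural basis, since mice are randomised and receive the same surgery, hardware, duration and peptide dose. Catheter injury is also concentrated along the track to the lateral ventricle, some distance from the hypothalamus. The second is answered by the result itself, because a one-fifth fall in intake and a doubling of phospho-STAT3 show that the controls still respond well.

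Some shared inflammation, from either the infusion or the diet, could reduce the response in both groups, but it would not explain why only the amyloid mice lose most of it. If amyloid provokes additional inflammation that the scrambled peptide does not, that would be part of how amyloid acts.

The catheter concern therefore does not change the interpretation or call for an extra arm. I would conclude that four weeks of central amyloid-beta 1–42 impairs both leptin's suppression of feeding and its activation of hypothalamic STAT3 in male mice on a high-fat diet.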